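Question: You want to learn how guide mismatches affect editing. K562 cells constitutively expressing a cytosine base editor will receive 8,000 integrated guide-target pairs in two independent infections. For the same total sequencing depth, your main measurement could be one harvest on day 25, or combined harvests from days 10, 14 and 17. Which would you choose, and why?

Model answer: The options differ in how long cells proliferate under a possible disadvantage. Prolonged propagation favours whichever lineages sidestep it. Library yeast knockouts can thus tolerate stress that kills fresh ones, probably through accumulated compensating mutations.

Here, cells that edit little may gain, so a late harvest could understate how much editing mismatched guides permit.

I would combine the earlier harvests. Although edits are permanent, their measured frequency and reproducibility can fall after about three weeks, even at high coverage. Editor toxicity is suspected but unproven. I would verify the window with additional samples on days 3, 6, 21 and 27, then pool each replicate's reads across consecutive days that agree and show near-peak editing.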